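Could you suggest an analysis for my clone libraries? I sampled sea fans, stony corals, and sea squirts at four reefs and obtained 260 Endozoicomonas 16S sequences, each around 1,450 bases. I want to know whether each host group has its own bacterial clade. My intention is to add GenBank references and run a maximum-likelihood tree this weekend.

Sort the sequences by gene copy first. Endozoicomonas can carry divergent 16S paralogs, and each clone captures only one. If your sea fan libraries happen to favor one paralog, it could masquerade as a sea fan clade.

Align your clones and long references with separate copies from complete genomes. Define types by blocks that differ within strains and recur between them, since there is no established identity cutoff. Label everything, including the GenBank entries, and shelve uncertain sequences. Retain the references' dominant type. Allow for losing around a third, check which hosts lose most, and give any substantial second type its own analysis.

Next, realign with Hahella and Zooshikella. Run likelihood and Bayesian analyses under GTR plus gamma, and add parsimony. Check Bayesian convergence and bootstrap the others 1,000 times. Some two-thirds of splits may conflict, so report only clades in the strict consensus, ideally spanning reefs.

How much pooling distorts trees remains unmeasured. Color an unfiltered tree by host and type to inspect yours.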